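How much can be missing before anything shows? A mouse may solve memory tasks although a conditional deletion has removed a receptor from many of the neurons concerned. The unaffected neurons are possibly sufficient for the job.

A weakened Borrelia strain may reach normal numbers in immunodeficient mice, probably because the burden has an upper limit. A smaller inoculum exposes its handicap. In each case, success conceals how little margin remains.

**Worked case**

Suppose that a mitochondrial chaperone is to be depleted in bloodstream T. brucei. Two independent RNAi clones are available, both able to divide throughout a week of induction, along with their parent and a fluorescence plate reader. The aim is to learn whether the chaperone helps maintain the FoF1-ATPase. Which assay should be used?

The defect sought is a partial one, and any outcome that plateaus early will understate it. Growth and membrane-potential staining are, like task performance and bacterial burden, attainable with much of the machinery gone. Relying on them could wrongly exclude the chaperone.

The better challenge, known from limited experience and not from analogy, is carboxyatractyloside. It inhibits the ADP/ATP carrier upstream of the enzyme, and strong subunit loss increases sensitivity at least tenfold, compared with about twofold for oligomycin. Induce for four days, then expose induced and uninduced cells to ten threefold dilutions from a millimolar top dose. Compare resazurin EC50 ratios with the parent's. Since the chaperone might also serve the carrier, blot for both carrier and assembled ATPase.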